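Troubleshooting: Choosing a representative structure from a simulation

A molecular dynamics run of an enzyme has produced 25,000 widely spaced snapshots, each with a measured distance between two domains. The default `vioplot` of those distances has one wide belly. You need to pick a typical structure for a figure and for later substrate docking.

The natural choice is the snapshot nearest the mean distance. However, if the enzyme alternates between open and closed forms, that snapshot may fall in the less populated region between them. One belly does not exclude this. Default `vioplot` can fuse equally occupied states around 2.5 within-state standard deviations apart, despite tens of thousands of points.

Before choosing, run `diptest::dip.test(distance)` on snapshots spaced far enough apart to be roughly independent. A low p-value argues against a single peak. Locate the peaks with `DataVisualizations::MDplot`, confirm them in a fine histogram and pass over tiny wiggles. Also overlay a Gaussian built from the median and IQR/1.349, since a comparatively flat summit hints at overlapping states.

If two peaks hold up, take a snapshot from each and dock to both. Otherwise use the central snapshot and report "no evidence of multimodality". To learn what might have escaped you, test about 100 synthetic samples of matching size per setting, using one group and pairs 2 to 3 standard deviations apart.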